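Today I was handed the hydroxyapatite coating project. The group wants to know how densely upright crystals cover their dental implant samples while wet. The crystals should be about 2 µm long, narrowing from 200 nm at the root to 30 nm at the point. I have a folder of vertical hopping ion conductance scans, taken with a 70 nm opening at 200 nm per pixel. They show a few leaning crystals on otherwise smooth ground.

Ordinarily I would count peaks and allow for broadening, but that assumes every crystal stops the pipette. These upright walls are about 2° from vertical and may hardly disturb the current. I could be seeing only the leaners because their sides face the opening.

I will rescan with pipette and travel both 35° above the surface, using hops comfortably over 2 µm/sin 35°, about 3.5 µm, and turning the sample to uncover shadowed crystals. This explanation is tentative, so I will check counts and breakage by electron microscopy.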